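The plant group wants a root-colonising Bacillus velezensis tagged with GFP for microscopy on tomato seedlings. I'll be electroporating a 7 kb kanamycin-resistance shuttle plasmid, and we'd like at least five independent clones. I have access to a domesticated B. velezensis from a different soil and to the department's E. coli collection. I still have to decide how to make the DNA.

Thinking backwards from the cuvette, this DNA will arrive stamped by some organism other than its recipient. Such stamps don't work on a sliding scale of family resemblance. Each defensive enzyme either recognises a given site or doesn't, and certain enzymes act only when a stamp is present. Adding the wrong ones can, in principle, increase the ways to be destroyed.

If I use the domesticated strain, its methyltransferases do the stamping, and the root strain's nucleases, about which I know nothing, do the reading. I could end up with fewer clones for the extra work, and tell the plant group that their isolate is intractable.

Bifidobacteria show that this risk is real. Their plasmids can transform worse after growth in another strain of the species than with no methylation, probably because of enzymes that attack methylated DNA. Unless a donor descends from the recipient or is shown to match it, dam⁻ dcm⁻ E. coli is the host to use for them. Whether my Bacillus shares the problem remains open. I'll make the first preparation in dam⁻ dcm⁻ E. coli. Before trusting the domesticated strain, I'll compare equal amounts from both hosts in triplicate, using one batch of root-strain cells and a DNA-free control, and require it to give more colonies per microgram.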